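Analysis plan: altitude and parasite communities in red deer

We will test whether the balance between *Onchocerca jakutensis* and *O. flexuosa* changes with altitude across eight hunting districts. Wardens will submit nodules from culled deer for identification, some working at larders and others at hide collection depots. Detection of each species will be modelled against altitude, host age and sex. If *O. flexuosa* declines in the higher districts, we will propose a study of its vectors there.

The model requires that the same tissues be searched everywhere. Skinning sorts these parasites: *O. jakutensis* nodules cling to the hide, whereas *O. flexuosa* nodules are retained on the carcass. If upland wardens work mainly at depots, collection practice could create an apparent altitude effect. The sorting is an observed but unquantified finding in visibly infected wild red deer from Grisons, and we will assume it in all districts.

All wardens will therefore sample at skinning. They will examine the inner hide at the lower back and thighs, followed by the carcass fascia between shoulder blades and sacrum and across the thighs. Each surface will be logged as positive, negative or unexamined. Worms will be identified by morphology and confirmed by nd5 sequencing.

Each species will have its own response variable, since a deer can host both. Its detection frequency will be the number of fully examined deer with its nodules, divided by all fully examined deer.

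Hide-only records will be coded as missing for *O. flexuosa*. Only deer with both surfaces searched will enter the altitude model and inform the vector proposal.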